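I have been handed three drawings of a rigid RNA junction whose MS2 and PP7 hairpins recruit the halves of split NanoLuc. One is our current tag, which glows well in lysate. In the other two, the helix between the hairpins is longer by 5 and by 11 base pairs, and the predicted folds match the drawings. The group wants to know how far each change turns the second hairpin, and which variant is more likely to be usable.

Do these lengths need converting? They would if they counted nucleotides in a spacer that pairs with itself, since two nucleotides would then make one helical step. But they are already in base pairs, so I can multiply directly by 33 degrees and 0.28 nm. Five pairs give 165 degrees and 1.4 nm, which should leave little signal. Eleven give 363 degrees and about 3.1 nm, restoring the orientation at a greater distance. I will recommend the 11-pair variant, expecting it to be dimmer than our current tag, and confirm that in lysate.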